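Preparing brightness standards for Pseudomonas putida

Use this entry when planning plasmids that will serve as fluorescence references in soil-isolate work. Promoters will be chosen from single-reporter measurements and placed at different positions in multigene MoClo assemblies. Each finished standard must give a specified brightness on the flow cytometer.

1. Compare each reporter in its original and intended contexts, using one backbone, triplicates and a blank. Upstream assembly scars can change expression over tenfold on E. coli plasmids, so Pseudomonas needs checking.
2. If the shift is unacceptable, insert 36 random bases between each scar and promoter. Merely designing a neutral spacer is less dependable.
3. Screen about two 96-well plates per promoter against the specified brightness, then retest and sequence matches to confirm them.
4. Measure every finished plasmid, since insulation isn't established in this host, and release those on target.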